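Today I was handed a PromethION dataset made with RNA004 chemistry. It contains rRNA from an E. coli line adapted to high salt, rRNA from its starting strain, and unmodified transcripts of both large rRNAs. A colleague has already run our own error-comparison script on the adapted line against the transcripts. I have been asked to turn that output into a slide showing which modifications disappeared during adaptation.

I could tick off the known sites and present the leftovers, but that would mix real losses with positions this setup never sees. What I need most is the starting strain, put through the same basecaller and script, so that I can establish visibility one site at a time.

Could I borrow the RNA002 and ELIGOS pattern? There, the three m5Cs, m4Cm1402 and 23S m6A1618 are normally missed, while m6A2030 is called. That warns me against grouping sites by chemistry, but I have a different pore and program. Even with the older setup, labs have had mixed results. Anyone reusing these notes should check their own wild type, as I will.

For each position, I will divide the native ratio of errors to correct bases by the transcript's ratio. I will try a minimum of 2.5 with an adjusted P no higher than 0.00001, tune on the starting strain's known sites, and apply the final settings to both strains. I must look about five bases each way, since a displaced signal could otherwise pass for one loss and one new site.

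Then I can sort the absences. If the starting strain also lacks the call, or reads are scarce, I will write "undetermined". If it has the call and the adapted line is well covered, I have a candidate. Should A2030 land in that group, I will suspect reduced RlmJ methylation.

Next I will look at each candidate's raw error rate. Falling to the transcript level supports loss, falling partway suggests partial modification, and staying at the starting level points to my cutoff. I won't quote percentages modified from such a rough measure.

For the survivors, I will inspect the enzyme's gene and promoter and request a site-specific assay, preferably with knockout and complemented controls. The invisible sites need mass spectrometry. My slide will have three columns, for detected sites, candidate losses or reductions, and undetermined sites.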